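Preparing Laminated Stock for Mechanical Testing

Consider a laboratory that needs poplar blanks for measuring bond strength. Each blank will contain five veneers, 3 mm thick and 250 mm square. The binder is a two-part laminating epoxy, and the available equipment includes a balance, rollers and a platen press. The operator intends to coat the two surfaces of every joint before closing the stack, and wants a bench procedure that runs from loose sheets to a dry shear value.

The choice of binder determines how the faces should be coated. Where veneers are bonded with nothing but citric acid, the acid esterifies hydroxyl groups in the wood itself, and each joint should pair a coated face with a bare one. Equal coats on both sides can leave poplar plies badly separated.

Here the binder is epoxy, which cures by reaction between resin and hardener to form a solid adhesive layer. The restriction for citric acid does not apply. Wetting both faces is the customary way to keep porous wood from draining the joint of resin, and the operator should proceed as intended.

1. Condition the veneers to the moisture content the epoxy maker specifies, and remove all dust.
2. Calculate the adhesive required. Each joint covers 0.0625 m², so four joints need 0.25 m² multiplied by the specified total spread per joint, plus an allowance for roller losses.
3. Wearing gloves and working with good ventilation, measure resin and hardener in the stated ratio and mix thoroughly. Keep batches small, because the mixture heats as it reacts.
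4. Wet both surfaces of every joint, and recoat any patches that soak dry. Add a thickened coat if the product instructions require one.
5. Lay up the sheets between release films, with the grain running one way, before the working time expires.
6. Apply enough uniform pressure to close the joints and produce slight squeeze-out. Excessive pressure can starve an epoxy joint.
7. Hold the stack for the specified clamping period, then allow a complete cure at the recommended temperature.
8. Saw out replicate specimens, condition them and examine their edges for voids.
9. Load each specimen to failure in shear. Report maximum force divided by bonded test area in N/mm², together with the proportion of wood failure.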